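How much does a matching size prove? I have been reading about beer from fungus-infected malt, which contains a marker with exactly the mass of the plant compound coumaroylserotonin. Even its fragments look broadly similar. Yet one oxygen sits elsewhere, and authentic compound added to the sample emerges as a separate chromatographic peak.

Antibody fragments offer another example. Two heavy chains sometimes pair in place of one heavy and one light, giving a protein with the expected gel pattern and melting temperature that binds no antigen. Intact mass spectrometry exposes it. In both cases, several checks agree because none resolves the relevant difference.

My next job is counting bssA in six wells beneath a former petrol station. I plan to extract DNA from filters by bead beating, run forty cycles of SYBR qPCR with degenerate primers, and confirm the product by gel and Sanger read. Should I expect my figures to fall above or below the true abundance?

I too would be trusting coarse checks on a mixture, where anything resembling the expected species gets credited to it. Unrelated amplicons of similar length are my isomer and my mispaired protein. Sanger sequencing could reassure me as falsely as the melting temperature, since it hides individually rare sequences. SYBR counts them all, pushing my figures upward, although missed variants and extraction losses pull downward.

So I cannot call the figures conservative. They may be too high even with a perfect band and read, and most sequence types may not be identifiable as bssA. I will add uncontaminated wells from the site and deep-sequence high, low and background products. Then I will scale each count by its share of target reads, as a rough test, and see whether the contaminated wells still stand out.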